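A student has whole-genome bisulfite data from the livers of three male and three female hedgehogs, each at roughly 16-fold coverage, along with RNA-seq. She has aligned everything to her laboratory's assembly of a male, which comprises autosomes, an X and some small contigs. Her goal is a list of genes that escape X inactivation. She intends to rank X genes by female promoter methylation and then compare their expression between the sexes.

**Question 1. What must she establish before ranking anything?**

She must establish which of those genes are really X-specific. The sequenced male had a Y, and megabases of it could have been joined to the X or an autosome. Such genes would look silent in females, and a few mismapped reads could give them meaningless methylation values. Trimming the X at another species' pseudoautosomal boundary would not reliably remove them. Nor would twofold female depth across the whole X rule them out.

**Question 2. How can her existing data settle this?**

Bisulfite reads come from DNA, so their depth reflects copy number. She should return to the unfiltered counts and enter zero for uncovered cytosines. This matters most, because the usual requirement for coverage in both sexes erases male-only regions.

She then divides each animal's depth by its autosomal average and calculates S = 1 − (mean female depth / mean male depth) along all chromosomes, enlarging the windows until the autosomes give steady values. Each unplaced contig gets one score, unless it has 40 or fewer CpG cytosines.

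Scores under −0.5 indicate X-specific sequence, and those from −0.5 to 0.5 indicate autosomal or pseudoautosomal sequence. Scores over 0.7, meaning female depth under 30% of male depth, indicate candidate Y. She should tune these limits to her histogram, see where a homology match to Sry falls, and leave intermediate windows unclassified.

**Question 3. Suppose a block on the X scores 0.9. What happens to her list?**

She checks that all males have coverage, that all females have far less, and that any transcripts are confined to males. After confirmation by male-specific PCR, she drops its genes from both X and autosomal comparisons and assesses escape within the measured X-specific regions. A quarter or more of Y fragments can miss the cutoff, so doubtful genes also deserve PCR.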